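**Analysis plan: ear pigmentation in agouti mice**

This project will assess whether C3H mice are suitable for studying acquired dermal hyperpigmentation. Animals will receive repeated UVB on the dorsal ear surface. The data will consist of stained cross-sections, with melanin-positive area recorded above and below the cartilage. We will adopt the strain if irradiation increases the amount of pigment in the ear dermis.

A quick dorsal-to-ventral comparison could suggest accumulation where none occurred. In C57BL/6J ears, shaded dermis loses melanin while the total remains near normal. That evidence is limited, so we will test whether C3H behaves likewise.

Matched sham-irradiated animals will be stained and thresholded concurrently. Using each mouse's mean dermal melanin area per millimeter of ear, we will estimate treated-to-sham ratios, with confidence intervals, for the dorsal face, the ventral face and both combined. Adoption requires an increase in the combined value. Opposing changes with a steady total will be reported as altered distribution.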